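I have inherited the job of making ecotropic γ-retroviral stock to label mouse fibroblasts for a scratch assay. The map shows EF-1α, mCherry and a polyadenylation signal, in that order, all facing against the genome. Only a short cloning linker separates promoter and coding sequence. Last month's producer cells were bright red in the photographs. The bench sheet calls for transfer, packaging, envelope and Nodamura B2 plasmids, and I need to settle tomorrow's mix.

Most people would follow the sheet and include B2, and here I agree. I would drop it if an intron carrying an antisense polyadenylation signal stopped the reverse transcript near its start. Double-stranded RNA would then be prevented, and B2 could cost me titer.

This promoter runs straight into mCherry, however, and the red producers fit a full-length antisense transcript. That transcript can pair with the genome, giving B2 a response to suppress. I will keep all four plasmids, expect partial rescue, and titer from wells below 20% positive.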